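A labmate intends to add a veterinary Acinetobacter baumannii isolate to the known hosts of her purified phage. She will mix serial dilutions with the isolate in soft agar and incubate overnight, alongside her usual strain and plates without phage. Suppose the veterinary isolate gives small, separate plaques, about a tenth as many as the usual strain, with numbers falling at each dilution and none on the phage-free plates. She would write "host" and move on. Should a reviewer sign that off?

A hurried lawn reading goes wrong when it turns an absence of plaques into a verdict of resistance. In A. baumannii, certain phages reproduce in liquid on strains whose lawns stay intact, or clear without showing individual holes. Such plates call for three days of passage in broth, with controls, followed by a count on a strain that does show plaques.

Her plates would raise no such problem, because they would carry separate plaques on the veterinary isolate itself. Each plaque grows from one infection through repeated rounds of multiplication in neighbouring cells. The stock is purified, the numbers follow the dilutions, and the phage-free plates are clean, so the plaques can be credited to her phage. Their small size and lower number do not undo that evidence.

She should count a well-separated plate and calculate the titre as plaques divided by the product of the dilution and the millilitres plated. Dividing by the titre on her usual strain gives the relative plating efficiency. Sign off the entry as "host", with no broth passage.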